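In a disordered protein with oppositely charged ends, raising ionic strength can shift nanopipette-sprayed ions towards higher charge and larger collision cross section (CCS). Adding NaCl to obtain compact ions for native ion mobility can therefore almost eliminate them. Raising ammonium acetate alone can also increase CCS.

With NaCl, the direction reflects expansion in solution and is not set by sodium adducts. The likely explanation is that salt screens attraction between the ends. Salt may also alter electrospray charging or suppress low-charge signals, so CCS may not track the size of the expansion.

This behaviour holds for N-terminally acetylated α-synuclein at pH 7.2, sprayed from roughly 40 nm quartz nanopipettes. For compact ions from this protein, use 20 mM rather than 100 mM ammonium acetate and omit NaCl. Expect a mean CCS about a tenth lower from the dilution alone. Some extended ions remain, and the buffer is far from physiological.

Treat buffer identity separately, because ionic strength does not rank different formulations. With nanopipettes, use 20 mM Tris-HCl for a mean CCS roughly another tenth lower, though whether Tris compacts the chain or just lowers its charge is unknown. Even dilute phosphate gives more extended ions than 20 mM ammonium acetate.

Workable gentle settings on a Synapt HDMS are 1.0 kV capillary, 30 °C source, 18 V cone and 5 V trap. Compare conditions by summing intensity-weighted CCS distributions over all charge states. For collision-induced unfolding, check precursor mobility and first try an intense, compact, low-charge ion.

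In general, salt weakens attraction between charges, so a chain held compact mainly by that attraction should loosen as salt rises. A different charge pattern or emitter might change the outcome, and the buffer ranking shouldn't be assumed to transfer. With a similar protein, start near 20 mM ammonium acetate without NaCl, match buffer and ionic strength between samples, and include one higher-salt sample.

If your conclusion depends on the direction, compare 20 mM ammonium acetate, 100 mM, and 100 mM plus 25 mM NaCl in triplicate, with matched pH, emitters and settings. Measure the compact fraction and absolute precursor intensity, including adduct peaks. Confirm by diffusion NMR or small-angle X-ray scattering before claiming a change in solution.

Ordinary ammonium acetate concentrations remain right for measuring the mass or stoichiometry of stable folded proteins, and salt can even make their ions more compact. Keep the salt when studying physiological conditions or a salt-dependent complex. When compact ions of a disordered protein with oppositely charged ends are the goal, keep salt low unless your saltier sample gives more of them, and if nothing changes, choose for stability and signal.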